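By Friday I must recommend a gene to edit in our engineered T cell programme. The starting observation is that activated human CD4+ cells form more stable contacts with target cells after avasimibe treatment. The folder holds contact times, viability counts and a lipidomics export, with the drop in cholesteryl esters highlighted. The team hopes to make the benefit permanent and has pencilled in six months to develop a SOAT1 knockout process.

Those six months pay off only if SOAT explains the contacts. Avasimibe also dampens glucosylceramide synthase (GCS) in this very cell type, cutting membrane hexosylceramide on about the scale of D-PDMP and raising ceramide. We could delete SOAT1 perfectly and get none of the benefit. Support for this second action is sparse and says nothing about contacts, so we need our own answer.

Today I'll look for both lipids in the export and request plasma membrane measurements if they're missing. For every donor, I'll divide treated hexosylceramide/ceramide by its vehicle counterpart. Repeated values under one would flag GCS.

The choice of gene rests mainly on one contact assay comparing vehicle, avasimibe, eliglustat and a non-toxic pactimibe dose giving equal ester loss. I won't let D-PDMP stand in for eliglustat, as its other actions could mislead us too. Should pactimibe alone mimic the benefit, leaving sphingolipids intact, SOAT1 goes to a pilot knockout. Should eliglustat alone do so, we pilot the GCS gene, UGCG. If both help, we pilot both. Friday's recommendation is to run this before committing.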